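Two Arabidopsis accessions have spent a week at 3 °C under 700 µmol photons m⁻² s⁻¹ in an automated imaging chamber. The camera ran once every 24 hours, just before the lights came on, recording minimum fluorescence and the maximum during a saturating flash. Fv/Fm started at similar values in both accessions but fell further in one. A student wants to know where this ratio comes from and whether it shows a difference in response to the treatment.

Excitation in photosystem II is lost through fluorescence, heat or photochemistry, with rate constants f, h and p. After a night of darkness, the functional reaction centres are open, so Fo = Cf/(f + h + p), where C covers absorption and detection. A saturating flash closes them and removes the photochemical route, giving Fm = Cf/(f + h).

Dividing cancels C and leaves Fo/Fm = (f + h)/(f + h + p). Hence Fv/Fm = (Fm − Fo)/Fm = p/(f + h + p), the maximum photochemical yield.

Attributing a decline to the treatment assumes that earlier measurements have not altered p or h. That assumption can fail when chilled, brightly lit plants are flashed more often than hourly for days, or have their days interrupted by long dark periods. These plants received a single flash daily, at the end of their normal night, so neither concern applies.

The student can therefore compare the accessions normally, using plants as replicates. The larger decline indicates more photoinhibition, more sustained quenching, or both, in response to cold and bright light.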